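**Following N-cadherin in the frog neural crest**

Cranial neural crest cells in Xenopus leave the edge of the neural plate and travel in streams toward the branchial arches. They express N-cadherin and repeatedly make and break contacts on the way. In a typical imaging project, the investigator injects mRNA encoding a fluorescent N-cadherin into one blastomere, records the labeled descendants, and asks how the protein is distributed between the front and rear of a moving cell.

A hasty analysis may present the pattern in a cell stalled by its label as the pattern of migration. Excess full-length cadherin can arrest movement. Deleting only the adhesive region leaves the architecture of a dominant negative, whose tail probably sequesters catenins. Normal polarity does not exclude this artifact.

The reporter should therefore lack both EC2–EC4 and the tail. Join the signal peptide, prodomain and EC1 to EC5, the transmembrane segment and its following charged residues, and end with the fluorescent protein. Localization then depends on lateral association with the cell's own N-cadherin.

Because this design has only modest support, from fish neurons, it needs validation in crest cells. Compare departure, speed and direction between the brightest cells and unlabeled ones, using the dominant negative as a disruption control. Establish colocalization and co-immunoprecipitation with differently tagged full-length protein, and identify surface signal with a membrane counterstain. Then report each third of the cell as a fraction of total fluorescence, treating pauses and extensions separately. Exact native distributions call for endogenous tagging.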